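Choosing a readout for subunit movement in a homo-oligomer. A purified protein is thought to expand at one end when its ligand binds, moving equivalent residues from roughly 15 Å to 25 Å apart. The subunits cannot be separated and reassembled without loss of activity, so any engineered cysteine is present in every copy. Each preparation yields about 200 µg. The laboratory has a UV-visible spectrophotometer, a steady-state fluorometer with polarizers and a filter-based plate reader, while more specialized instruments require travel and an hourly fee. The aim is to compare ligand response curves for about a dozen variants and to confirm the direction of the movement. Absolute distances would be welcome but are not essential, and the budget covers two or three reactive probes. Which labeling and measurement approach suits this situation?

I would use homo-FRET, read by steady-state anisotropy. It needs only one probe, so having a cysteine in every subunit is an advantage. The catch is range: fluorescein's Förster distance of roughly 45 Å makes transfer nearly complete for dyes either 15 or 25 Å apart. Place the cysteine farther out on the moving region, aiming for separations around 40 to 55 Å.

Label 50 µg portions with fluorescein-5-maleimide at pH 7, one nearly fully with a fivefold excess and one at about 0.1 dye per subunit. Desalt, check activity, and titrate ligand into 50 to 100 nM protein at pH 8, exciting at 490 nm and reading at 520 nm. Expansion should raise anisotropy toward that of the sparse control, which also reveals changes in dye mobility. A shorter lifetime raises anisotropy too, so if brightness per dye changes with ligand or labeling, book one lifetime session before assigning direction.

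If you must keep the present sites, try tetramethylrhodamine maleimide. Its contact quenching suits the plate reader, and the 520 nm dimer band provides an absorbance check. Pyrene maleimide excimer emission is a third option, though 15 Å is near the limit of its reach. Both can give response curves, but neither proves direction. Short-tethered rhodamines need freedom to align, so stacking may increase when a tight bundle opens. Record rhodamine anisotropy too, at about 0.5 and 0.1 dye per subunit. It is the better guide to separation, though at this short range you should calibrate it against known states.

Compare variants by midpoint rather than amplitude, using the same readout throughout. If no suitable outer site exists and direction remains unclear, make a nitroxide your third probe instead of pyrene and book one EPR session, combining continuous-wave spectra and DEER with and without ligand.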